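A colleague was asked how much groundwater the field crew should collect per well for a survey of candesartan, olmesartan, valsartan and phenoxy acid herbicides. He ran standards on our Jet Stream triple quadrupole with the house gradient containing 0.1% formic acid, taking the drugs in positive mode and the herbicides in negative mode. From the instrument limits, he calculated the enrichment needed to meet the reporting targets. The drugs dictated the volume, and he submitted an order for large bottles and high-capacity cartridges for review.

Working backward from the house method is the usual way to size a sample, but here it builds an avoidable loss of sensitivity into the whole survey. With this source, most sartans can produce roughly tenfold more [M+H]+ signal when 1 mM ammonium fluoride replaces formic acid. He may be asking the crew to carry ten times the water those drugs require. Allowing for a generic twofold improvement would still oversize their sample considerably.

The order should wait until he has checked this, because the estimate rests on limited experience with one source design.

He should inject 2 µL replicates of a 5–10 ng/mL standard with each additive, making sure that a response at least ten times larger would remain linear. Both polarities should be recorded, with a thorough flush between eluents and windows broad enough to catch shifted peaks. Dividing mean area in fluoride by mean area in acid gives each compound's gain.

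The sartans should govern the choice if their gains are large. The herbicides can share the run in negative mode, but he must not scale down their volume requirement by the same factor. Acidic herbicides and perfluorinated acids tend to differ by a mere 20–40% between these additives.

Next, he needs new instrument limits, taken where the weaker transition gives a signal-to-noise ratio of 10. He should also measure the matrix effect in well water extracts as 100 × (spiked extract area − unspiked extract area) / solvent standard area, seeking 80–120% and keeping labeled surrogates in the procedure.

The minimum sample volume is then instrument limit × final extract volume / (reporting target × recovery × matrix response), with the last two terms expressed as fractions. The largest volume across the panel sets the bottle size, and it may now belong to a herbicide.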